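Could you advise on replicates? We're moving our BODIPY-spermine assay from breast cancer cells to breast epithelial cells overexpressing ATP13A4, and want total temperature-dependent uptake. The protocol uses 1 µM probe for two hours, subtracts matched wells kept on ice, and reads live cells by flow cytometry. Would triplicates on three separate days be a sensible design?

Replication only helps if the baseline survives the change of cell line. A control that relies on a cell-specific target can stop working, so that real signal gets subtracted away. That may be why benzyl viologen inhibits native uptake in a breast cancer line but not in overexpressers like yours, where a chemical block calls for the competing substrate MGBG (10 µM, 30-minute pretreatment).

Your baseline has no drug target to lose. Ice suppresses endocytosis and ATP-driven pumping across mammalian cells, and the warm-minus-cold difference is exactly what you want. Go ahead with your design. Subtract each day's cold mean from its warm mean, and treat the three daily differences as your replicates.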